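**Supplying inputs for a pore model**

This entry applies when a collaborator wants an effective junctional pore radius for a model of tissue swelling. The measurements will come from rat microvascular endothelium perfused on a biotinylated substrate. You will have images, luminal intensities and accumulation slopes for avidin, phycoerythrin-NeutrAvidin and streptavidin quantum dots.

Fitting all three probes could invent large pores, since dots read about fourfold above avidin even in sound, resting monolayers. The following is a workable safeguard.

1. Calculate (slope/luminal intensity) × (volume/wall area) for each probe, to put them on one scale.
2. List dots separately as apparent permeability, because their signal may represent either crossing or retention by cells.
3. Inspect protein deposits after stimulation, since resting ones are faint. Deposits at borders and three-cell corners indicate junctional passage.
4. Fit the radius from the proteins alone, because the model describes junctions.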